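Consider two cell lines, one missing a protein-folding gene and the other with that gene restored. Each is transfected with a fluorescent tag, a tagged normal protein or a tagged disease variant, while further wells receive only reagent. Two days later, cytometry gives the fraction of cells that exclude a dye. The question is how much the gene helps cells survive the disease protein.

A transfected cell has to survive several burdens: the reagent, the expression of foreign protein, and the particular protein attached to the tag. Each can differ between lines.

Let b be viability with reagent alone, e the factor by which introducing and expressing the tag changes it, and p the further factor for the attached protein. Then V(reagent) = b, V(tag) = b × e, and V(test) = b × e × p.

The customary ratio V(test) / V(tag) equals p. It cancels e, although e may be exactly what the missing gene lowers and rescue restores. Dividing by the normal variant also cancels it.

To retain e, divide every construct by its own line's reagent-only value. The tag then yields e, and each fusion yields e × p. If e is near one in every line, tag normalisation loses little. Otherwise, report e × p together with the controls. Mutation-specific toxicity requires a lower p for the disease variant than for the normal one.

How often e falls is poorly established, so measure it in each derivative, including those carrying an "empty" GFP vector.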